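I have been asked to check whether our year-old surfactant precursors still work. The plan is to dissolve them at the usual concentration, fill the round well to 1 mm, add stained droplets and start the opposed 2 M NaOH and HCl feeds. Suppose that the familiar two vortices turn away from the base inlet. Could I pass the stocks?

I would be comparing a whole treatment with nothing, which lets its nonspecific effects pass for specific ones. Mast cells fool cytometrists that way: they bind even irrelevant antibodies, which a control without antibody never reveals.

My feeds could similarly supply the signal, and I would approve dead stock. Molar acid and base can drive those vortices without surfactant, possibly by buoyancy, so their direction proves nothing about Marangoni flow. It is clustering that needs working precursors.

I will compare old stock with fresh, and with each precursor omitted, at identical depth and feeds. Scoring circulation separately, I will pass the stocks only if droplets cluster near the base as with fresh material, and fail to in both omissions.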